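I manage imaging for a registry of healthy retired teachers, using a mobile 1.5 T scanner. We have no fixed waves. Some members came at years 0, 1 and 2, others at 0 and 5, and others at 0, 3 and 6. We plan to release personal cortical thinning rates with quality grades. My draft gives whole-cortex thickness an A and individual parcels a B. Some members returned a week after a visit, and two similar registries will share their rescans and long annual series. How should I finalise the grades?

Base each grade on calculated reliability for that measure and schedule. The whole-cortex value does not earn an automatic A. Combining parcels cancels some error, but it cancels a similar share of the real variation in thinning, so it usually performs like a middling parcel or a little better. Treat that as a starting expectation to check on your scanner.

1. Process all images with the same longitudinal pipeline.
2. In the partner series, keep comparable adults scanned at least four times across more than four years. Adjust for sex, scanner and nonlinear age effects. For each measure, take the variance of individual slopes, in percent per year, as S. It will be slightly inflated by noise and may be reduced by selective dropout.
3. From your one-week returns, calculate E as half the variance of the percentage differences. Back-to-back scans would miss errors that vary between days.
4. For each member, calculate T by subtracting their average visit time from each visit time, squaring and summing. Your three schedules give 2, 12.5 and 18.
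5. Assign grades from S/(S + E/T), noting in the release that this assumes straight-line change and unrelated errors at successive visits.
6. Repeat with each available source of S and E. Parcel rankings often reshuffle between datasets, so pool comparable sources and avoid grade boundaries that depend on just one. For members with three visits, check that squared slope standard errors average close to E/T.

Expect the schedule to matter far more than the choice between the whole cortex and a typical parcel. Two visits five years apart leave about one sixth of the slope error variance of three annual visits. An ordinary parcel followed for five years will therefore probably deserve a better grade than the whole cortex followed for two.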